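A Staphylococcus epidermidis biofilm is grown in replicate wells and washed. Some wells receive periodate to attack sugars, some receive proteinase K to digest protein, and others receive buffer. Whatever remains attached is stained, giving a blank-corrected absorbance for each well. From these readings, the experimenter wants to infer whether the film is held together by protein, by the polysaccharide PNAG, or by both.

Absorbance falls when a reagent breaks something the film needs. Removal, 100 × (1 − treated/control), therefore requires both dependence and effective breakage. Periodate can spare PNAG-dependent films, probably by leaving the backbone uncut, even while removing a reference. Protease sensitivity cannot exclude PNAG, since both polymers may be necessary. It follows that you must cleave PNAG itself, using dispersin B (20 µg/ml, 30 minutes, 30°C) against buffer. Removal by both enzymes indicates a mixed matrix. Some labs never encounter periodate resistance, so compare periodate with dispersin B on your own strains.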